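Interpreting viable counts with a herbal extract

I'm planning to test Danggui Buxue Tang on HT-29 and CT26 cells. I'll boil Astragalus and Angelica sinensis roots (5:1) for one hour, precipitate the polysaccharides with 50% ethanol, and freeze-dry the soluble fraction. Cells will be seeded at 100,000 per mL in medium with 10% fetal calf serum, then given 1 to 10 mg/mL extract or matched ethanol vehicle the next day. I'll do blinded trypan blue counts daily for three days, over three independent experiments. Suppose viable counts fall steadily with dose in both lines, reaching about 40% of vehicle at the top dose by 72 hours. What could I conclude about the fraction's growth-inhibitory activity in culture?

The first consideration is what the preparation carries besides active compounds. Boiling extracts sugars, salts and organic acids, which largely stay soluble in 50% ethanol and survive freeze-drying. At 10 mg/mL, pure sucrose would add about 30 mOsm/kg and pure monosaccharide about 55, so a rough estimate for the extract is 30 to 60 above the medium's 300. The vehicle does not match this. However, cultured carcinoma cells generally adapt to such a rise, and a 60% deficit would probably require an extra 100 or more. Osmolality could contribute slightly at the top dose but hardly explains a decline across the range. Bicarbonate should likewise buffer most of the acid.

The solvent and plasticware come next. Freeze-drying removes the precipitation ethanol, and any added for dosing is matched. Serum proteins and plastic may bind some constituents, which would understate potency without creating inhibition.

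Finally, the count could mislead if saponins let trypan blue into living cells or loosened cells were lost during rinsing. Astragalus saponins are weakly membrane-lytic, minor constituents, further buffered by serum, so a large artefact is unlikely. Direct counting also avoids the colour and reducing activity that confound tetrazolium assays.

The result would support the conclusion that this fraction inhibits net growth of both lines dose-dependently in culture, with modest potency and half-maximal reduction somewhat below 10 mg/mL at 72 hours. Viable counts alone would not distinguish slower division from death, or establish tumour selectivity or activity in vivo.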